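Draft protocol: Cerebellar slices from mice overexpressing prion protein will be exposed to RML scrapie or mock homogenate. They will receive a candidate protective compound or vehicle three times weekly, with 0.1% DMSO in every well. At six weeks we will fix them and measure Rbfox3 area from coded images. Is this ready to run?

Comments: Solvent effects are the obvious concern, but DMSO is equal throughout.

A single standard endpoint can mislead when the subjects are slower than those it was devised for. In mutant mice with late-ripening uteri, an implantation signal given on the normal day fails although it works a day later. Similarly, wild-type CD1 slices have no detectable loss to prevent until about day 140, and need comparing on days 140–168.

Your slices overexpress prion protein, however, and six weeks is the established endpoint for exactly that tissue. Go ahead.

1. Dose as drafted and fix on day 42.
2. Average three granule-layer fields per slice.
3. Compare compound with vehicle, using the mocks as the healthy baseline.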